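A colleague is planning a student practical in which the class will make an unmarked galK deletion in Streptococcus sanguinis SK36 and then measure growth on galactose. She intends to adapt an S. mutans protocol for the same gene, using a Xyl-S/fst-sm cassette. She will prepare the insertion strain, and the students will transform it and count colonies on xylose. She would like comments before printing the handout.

The handout should wait, because selection in S. mutans does not guarantee selection in a relative. The XylR(A7T) and XylR(A7S) cassettes perform alike in S. mutans but differ about a thousandfold at spxB in S. gordonii DL1, where A7S essentially fails. A7T, called IFDC4, is normally the right choice for S. sanguinis too. In practice, however, it fails at galK in SK36, despite working at that gene in the other two species. A parE cassette also fails there. The students would be counting unedited cells.

If galK is essential to the lesson, she should try another selection method and measure it first. Several independent insertion clones should be plated in dilution with and without the selective agent, beside the parent and a known working strain. Normal unselected growth and a drop of roughly a thousandfold or more make a reasonable target.

The simpler course is to move the exercise to spxB, where A7T selects about a thousandfold in SK36. I recommend doing that, sequencing the whole inserted cassette, selecting on 1% (wt/vol) xylose, and measuring peroxide production instead.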